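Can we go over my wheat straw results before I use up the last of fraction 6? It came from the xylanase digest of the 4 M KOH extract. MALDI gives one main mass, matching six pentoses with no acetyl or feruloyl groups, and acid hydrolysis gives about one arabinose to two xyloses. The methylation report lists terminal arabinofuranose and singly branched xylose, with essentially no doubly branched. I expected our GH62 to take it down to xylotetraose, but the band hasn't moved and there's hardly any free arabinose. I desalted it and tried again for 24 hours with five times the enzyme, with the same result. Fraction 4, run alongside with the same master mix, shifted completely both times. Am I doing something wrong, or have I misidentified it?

Your digests look sound, given fraction 4 and the desalted repeat. I suspect the composition is right, but the two arabinoses sit on neighbouring xyloses. That crowding can block GH62 even with ample enzyme, while GH51 can still remove them. Some GH62s tolerate it, so check with the digests below.

The next possibility is both arabinoses on the xylose at the non-reducing end, which methylation can disguise. An end xylose carrying arabinose at O-2 and O-3 still has O-4 free, so it gives a monomethyl derivative, just as an internal, singly branched xylose does. The 4-O-methyl and 2-O-methyl products coelute, and telling them apart needs deuterium labelling at the reduction step.

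Before using any more sample, ask the analyst whether they used borodeuteride and can recheck the fragments. Also look for terminal xylose in the report. Two internal single branches should give about one per molecule, whereas a doubly substituted end gives essentially none.

Less likely is a side chain two sugars long, with arabinose capped by xylose or another arabinose, so ask about overlooked nonterminal arabinose, particularly 2-linked.

The quickest bench test uses GH51 and GH43 AXH-d3, which removes the O-3 arabinose from doubly substituted xylose. Set up five aliquots, each just enough for a lane, with no enzyme, GH62, GH51, AXH-d3, and AXH-d3 plus GH62. Incubate overnight at about pH 6 and 37 to 40 °C, with fraction 4 and a known doubly substituted oligo alongside. If I'm right, only GH51 should give a band matching xylotetraose. With double substitution, AXH-d3 should remove one arabinose and the pair should give xylotetraose.

Keep the rest frozen. To confirm positions, or if the digests are unclear, use MS/MS or run proton NMR in D2O, which distinguishes single from double substitution and lets you recover the sample. If you have a few hundred micrograms and easy instrument access, do the NMR first.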